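Pharmacologists use efflux assays to learn how quickly a transporter moves a drug out of cells. Adding a second substrate outside is expected to hasten export through the transporter OCT1, yet it can slow it, possibly by accumulating inside and occupying the exit route. The general possibility is that an intended helper takes up something its companion needs.

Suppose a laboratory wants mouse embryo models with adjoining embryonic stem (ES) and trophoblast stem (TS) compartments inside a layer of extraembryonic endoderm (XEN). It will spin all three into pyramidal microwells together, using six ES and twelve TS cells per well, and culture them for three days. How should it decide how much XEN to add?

This recipe also has two occupants for one limited site. The ES surface stands in for the transporter, TS for the exported drug, and XEN for the helpful addition. The resemblance is one of logic only, but it warns that supplying XEN liberally for a good coat could cost the ES–TS junction.

Cell measurements supply the specifics. XEN binds ES more strongly than TS does. About five XEN cells cannot cover the cluster during sorting, so TS attaches and XEN later spreads over both. About ten, with exactly the same preferences, can enclose ES alone. Experience differs across laboratories, so test four, five, seven and ten, changing nothing else. Stain the three lineages on day 1, when complete enclosure of ES warns of excess, and on day 3. Adopt a dose that leaves ES touching TS with both covered.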